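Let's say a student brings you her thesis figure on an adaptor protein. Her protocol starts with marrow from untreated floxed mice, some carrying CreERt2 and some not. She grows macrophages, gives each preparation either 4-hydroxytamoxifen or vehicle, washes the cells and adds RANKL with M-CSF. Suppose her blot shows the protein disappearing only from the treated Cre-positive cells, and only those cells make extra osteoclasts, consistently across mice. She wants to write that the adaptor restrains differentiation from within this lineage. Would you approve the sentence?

Counts like hers are the end of a history that runs from progenitors in a mouse, through macrophages in a dish, to fused osteoclasts. What they tell you depends on where along that path the gene was lost.

Had she deleted it throughout the mouse and then taken marrow, you would hold the sentence back. That route can produce extra osteoclasts even when loss of the gene from macrophages onward has no measurable consequence. You would ask her to delete it after isolation and compare.

But look at where she starts. Her mice are untreated, and the protein is still there until she adds the drug to the macrophages. The blot confirms its loss. Her treated Cre-negative cells show that the drug alone doesn't raise the count, and her vehicle wells show that simply coming from a Cre-positive mouse doesn't either. The increase follows a deletion made in the very cells she is asking about.

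So have her plot all four groups, with each mouse as a replicate, and approve the sentence. Her data support a cell-intrinsic role.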